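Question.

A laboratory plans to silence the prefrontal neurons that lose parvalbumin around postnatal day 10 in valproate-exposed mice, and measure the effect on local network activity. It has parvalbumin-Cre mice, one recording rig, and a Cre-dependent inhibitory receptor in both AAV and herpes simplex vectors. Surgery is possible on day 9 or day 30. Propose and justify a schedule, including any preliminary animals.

Model answer. The targets are defined by something that the treatment takes away. Such cells are readily misclassified, and finding them depends on what else they retain and for how long. Cultured cells dying from a fluorescent virus go dark, for example, but fused ones can be recognised by their clustered nuclei until they detach.

Here parvalbumin is what disappears, and Cre is what may remain. Scheduling by parvalbumin would wrongly suggest that the cells are inaccessible as soon as they turn negative. Waiting too long, however, might restrict silencing to unaffected neurons, so that the recordings describe the wrong population.

Neurons that have only recently lost detectable parvalbumin transcript and protein can contain enough Cre to activate a virus. The duration is unknown, so day 30 cannot be assumed to work.

Reserve the first treated and control litters for staining on day 9, pairing Cre with parvalbumin protein and, separately, transcript. For each pup, divide Cre-positive, marker-negative cells by all Cre-positive cells. If treatment raises this fraction without lowering Cre counts, inject later litters on day 9. Use the herpes vector, since AAV needs weeks to peak, and book recordings from day 12.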